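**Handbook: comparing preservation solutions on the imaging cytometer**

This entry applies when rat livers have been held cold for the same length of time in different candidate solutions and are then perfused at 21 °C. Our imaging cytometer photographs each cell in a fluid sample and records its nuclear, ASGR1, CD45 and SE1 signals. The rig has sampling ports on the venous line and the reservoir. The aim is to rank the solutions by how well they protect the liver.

1. Divert the first 100 ml, and do not rank solutions from its cells. Severely injured livers shed intact hepatocytes late, so a poor solution can give a severalfold lower early share than a better one. Imaging cannot recover cells that have yet to leave the organ.
2. Recirculate about 400 ml for three hours. Fix the duration and pressure limits, because shedding changes during perfusion.
3. Mix and collect the reservoir before any rinse. This step matters most, since it captures release across the entire recirculation.
4. Concentrate at 200 g and stain within an hour to limit cell deterioration.
5. Accept only images of whole nucleated cells, so debris is excluded. Score ASGR1-positive cells without CD45 or SE1 as presumed hepatocytes.
6. Report their percentage of nucleated cells and their number, because injury also shrinks the denominator.
7. Compare groups only, as validation is sparse. First confirm that this setup correctly orders fresh, moderately injured and severely injured controls, and that the percentage tracks aspartate aminotransferase.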